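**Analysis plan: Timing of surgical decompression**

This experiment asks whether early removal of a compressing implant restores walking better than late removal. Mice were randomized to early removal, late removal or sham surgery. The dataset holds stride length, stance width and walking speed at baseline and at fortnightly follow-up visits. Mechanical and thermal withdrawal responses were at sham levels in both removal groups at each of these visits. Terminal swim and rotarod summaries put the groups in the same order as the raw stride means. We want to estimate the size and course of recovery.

**Choice of outcome.** Stride length will be the primary motor outcome, with stance width secondary. These measures can invert a comparison when one treatment leaves animals more sensitive to pain, because guarding then passes for weakness. In this dataset, sensitivity is equivalent across groups and the performance summaries agree with gait. The standard walkway analysis is therefore appropriate, and no additional testing is planned.

**Data preparation.** An analyst blinded to allocation will retain uninterrupted crossings and average them to give one value per mouse per visit. The mouse will be the experimental unit.

**Model.** Each outcome will be fitted with a linear mixed model containing group, visit, their interaction and the baseline value, with a random intercept for mouse. The primary contrast will be early versus late removal at the last visit. A secondary model will include walking speed, which influences stride length.

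**Reporting.** We will present differences with 95% confidence intervals and plot trajectories beside those of shams. Values closer to sham will be interpreted as better motor recovery.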